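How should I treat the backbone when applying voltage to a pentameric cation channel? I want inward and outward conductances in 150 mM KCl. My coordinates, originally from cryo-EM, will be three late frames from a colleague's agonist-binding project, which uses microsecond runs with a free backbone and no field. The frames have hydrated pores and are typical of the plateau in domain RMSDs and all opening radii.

The standard choice is to pin the backbone where it starts, which preserves any starting bottleneck along with the pore. That causes trouble when a supply route is caught narrower than it would naturally be. With deposited cryo-EM coordinates, tight extracellular fenestrations can starve an open pore of incoming ions and mimic rectification.

Your frames, though, come from long, free trajectories in which those openings have already settled and the pore remains wet. Pinning them preserves a relaxed geometry, so the standard choice is appropriate.

Restrain each backbone to its own frame at 5 kcal/mol/Å². Apply 0, ±100 and ±250 mV using E = V/Lz, where Lz is the box height. Run at least three 150 ns replicates per voltage, divide net transferred charge by time, and fit the inward and outward slopes separately.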